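Is the material in your experiment still what you put there? Plant biologists who give Medicago roots a chitin fragment find that root enzymes chop up about half within ten minutes, making the roots seem less responsive than they are. Wherever biological machinery remains active, elapsed time can replace the original material with something else.

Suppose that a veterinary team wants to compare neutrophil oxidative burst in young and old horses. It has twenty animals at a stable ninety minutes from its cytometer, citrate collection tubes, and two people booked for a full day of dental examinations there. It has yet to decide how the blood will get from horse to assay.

Blood awaiting the team's return would also contain active machinery, because neutrophils carry a programme for their own death. The living cell is the counterpart of the intact fragment, and its loss could make the horses' defences look weak. Botanists can add an enzyme inhibitor, but drugging these cells might alter the response being measured.

In cattle, neither citrate-based anticoagulant nor EDTA preserves refrigerated neutrophils all day. Viability holds near 90% for three hours, then drops to roughly 80% by six, when burst is also weaker. For horses this is a suspicion, to be settled by comparing viability and burst in immediate and delayed tubes. The team should provisionally start isolation within three hours: allow 45 minutes for bleeding a mixed-age batch, 90 for a courier, and 45 for packing, handover and margin.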